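Pink colonies of *Deinococcus* can grow from dried soil that has received a supposedly sterilizing dose of radiation. Survivors too scarce for an initial test may multiply after rewetting, and anyone counting all colonies will credit them to the strain deliberately added.

An adrenaline receptor with an "uncoupling" mutation can likewise trigger a sizeable calcium signal when overexpressed. Little of it reaches the cell surface, but amplification probably makes that enough. In both systems, a treatment lowers activity and a sensitive outcome reveals what is left.

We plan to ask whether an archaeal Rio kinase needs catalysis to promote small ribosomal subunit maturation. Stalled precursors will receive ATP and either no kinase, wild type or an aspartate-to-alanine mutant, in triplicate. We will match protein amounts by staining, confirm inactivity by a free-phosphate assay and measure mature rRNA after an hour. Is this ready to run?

Here, too, the test that certifies a zero may be less sensitive than the outcome. Activity below its limit can then do the job unnoticed.

| Assumed silent | What may persist | Why it could suffice |
|---|---|---|
| Irradiated soil | Rare survivors | They multiply |
| Mutant receptor | Some signalling | Cells amplify it |
| Mutant Rio | One ATP cleavage | Each particle matures once |

Full rescue could thus be misread as maturation without catalysis. Longer incubation exposes soil survivors, but would not expose an enzyme that stops after one round.

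The human relative, RIOK1 D324A, appears to be such an enzyme. Though called kinase-dead, it seems to retain ADP and a phospho-aspartate on matured 40S subunits, having split ATP without releasing the products. For the archaeal mutant this is only a suspicion, but free phosphate cannot settle it.

Before running, add a single-turnover test on the complex, using alpha-labelled ATP and denaturing the sample to include bound ADP. Also give both proteins buffer-only and 1 mM AMP-PNP conditions, since stimulation by this non-hydrolysable analogue would suggest that binding is enough. From rescue alone, claim only that repeated turnover appears unnecessary.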